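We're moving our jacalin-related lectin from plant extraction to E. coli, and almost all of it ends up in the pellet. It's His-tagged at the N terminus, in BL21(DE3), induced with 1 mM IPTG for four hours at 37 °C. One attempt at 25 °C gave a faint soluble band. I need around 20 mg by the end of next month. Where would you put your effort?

I'd put it into colder, slower expression, since your 25 °C band suggests the protein can fold. Grow to an OD600 of 0.6, cool to 16 to 18 °C, and induce overnight with 0.1 mM IPTG. Purify from 50 mL to estimate yield and check haemagglutination. Even 2 mg per litre means only ten litres, and Terrific Broth should reduce that.

Start a cleavable SUMO or MBP fusion now, and switch if you're below 1 mg per litre in two weeks. Keep refolding from urea, followed by sugar affinity purification, as the last resort.

Before scaling up, check whether your native lectin is cleaved into two chains like jacalin. E. coli won't do that processing, so the recombinant protein may bind more weakly.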